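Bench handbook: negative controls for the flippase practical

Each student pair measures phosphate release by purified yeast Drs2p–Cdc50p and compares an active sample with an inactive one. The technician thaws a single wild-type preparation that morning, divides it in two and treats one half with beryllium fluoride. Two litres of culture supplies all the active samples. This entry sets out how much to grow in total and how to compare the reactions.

Extra culture can be necessary when a flippase is inactivated by mutating its phosphorylated aspartate, because cells may then express much less of both subunits. Here the enzyme is inhibited after purification, and both samples come from one tube. Their expression cannot differ, so ordinary planning applies.

1. Grow four litres, plus your normal allowance for handling losses. The inhibited reactions consume the same amount of protein as the active ones.

2. Mix the thawed preparation gently before dividing it, so that each half receives the same amounts of complex and impurities.

3. Preincubate one half with inhibitor and the other with an equal volume of buffer. This keeps dilution and handling alike.

4. Assay equal volumes with phosphatidylserine, both with and without phosphatidylinositol-4-phosphate. The increase caused by the activating lipid measures the complex's activity, whereas the background may include other ATPases.

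5. Compare the two increases directly, expecting the inhibitor to abolish the stimulation. No yield correction is needed because the protein content is identical.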